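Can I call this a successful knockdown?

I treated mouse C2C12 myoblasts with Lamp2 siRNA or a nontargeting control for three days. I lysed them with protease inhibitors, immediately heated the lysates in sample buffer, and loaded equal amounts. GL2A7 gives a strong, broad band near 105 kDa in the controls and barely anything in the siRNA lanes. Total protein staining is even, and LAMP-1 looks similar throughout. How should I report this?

Best answer: Dismissing those faint lanes as a GL2A7 artifact would throw away good evidence of knockdown. The concern with that clone arises after PNGase F treatment, when mouse LAMP-2 can remain present yet become undetectable. Showing its core band then takes an antibody validated on deglycosylated protein. Not every lab sees the loss, so anyone digesting samples should check against a mock reaction.

Your lysates went straight into sample buffer with their glycans attached. GL2A7 works on such material, so read the weaker signal as less LAMP-2. The even stain and steady LAMP-1 also argue against poor transfer or general degradation.

Choose an unsaturated exposure within the linear range. Draw equal boxes around the whole broad band, subtract local background, and divide each value by that lane's total protein signal. Then calculate:

Percent knockdown = 100 × (1 − normalized siRNA signal / normalized control signal).

Report the mean and spread across independent transfections. If the residual band is too faint to quantify, give the knockdown as a lower bound.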